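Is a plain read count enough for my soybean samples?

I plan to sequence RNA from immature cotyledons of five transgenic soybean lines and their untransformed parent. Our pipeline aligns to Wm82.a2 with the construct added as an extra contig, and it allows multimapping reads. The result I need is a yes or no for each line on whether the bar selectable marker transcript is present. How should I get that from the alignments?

Most people would start by counting reads on bar and viewing their coverage, and that is right here. This alignment setup causes trouble when you interpret a differential expression list, because ribosomal DNA segments annotated as genes can pass the filters and swell the total in one direction. You are only asking whether one non-rRNA transcript is present, so you have no such total to correct. Use the parent as your background, and score a line as positive when reads cover the marker clearly above it.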